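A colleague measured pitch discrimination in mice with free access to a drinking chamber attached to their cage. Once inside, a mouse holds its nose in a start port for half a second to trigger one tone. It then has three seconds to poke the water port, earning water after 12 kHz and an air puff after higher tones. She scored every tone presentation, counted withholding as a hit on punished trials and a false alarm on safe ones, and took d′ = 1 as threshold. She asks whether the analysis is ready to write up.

The usual first choice is to count every tone presentation as a trial, and here that is right.

That choice causes trouble when merely entering a chamber triggers the tone. Mice that dash in and out without intending to drink are then scored as withholding, which inflates false alarms and makes thresholds too high. Such data can call for excluding very brief visits. In her apparatus, however, the tone plays only after a sustained hold in the start port. A passing mouse generates no trial, so every scored trial was requested. A quick departure after the tone may well be the animal's answer, and a duration cutoff would throw it away.

She should keep all trials and finish as usual.

1. Group trials by mouse and frequency difference, pairing punished trials with safe trials from the same days, because willingness to poke changes over time.
2. Calculate the hit rate H from punished trials and the false-alarm rate F from safe trials, each as (trials without a water poke + 0.5)/(trials + 1). This keeps perfect performance from giving an infinite score.
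3. Compute d′ = z(H) − z(F), with z the inverse normal cumulative distribution.
4. Plot d′ against frequency difference for each mouse, and interpolate where it crosses 1. Show individual thresholds, since one poor performer can pull up the mean.
5. Track the criterion, −[z(H) + z(F)]/2, because mice tend to withhold more as the tones become alike.
6. Compare water-poke latencies between tones. Slower pokes after the punished tone suggest discrimination that yes-or-no scoring misses.
7. Retest an easy difference after the hardest, if she has not already done so. Recovery shows that the mice were still following the task.

Her scoring stands, and the write-up should state how trials were started.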